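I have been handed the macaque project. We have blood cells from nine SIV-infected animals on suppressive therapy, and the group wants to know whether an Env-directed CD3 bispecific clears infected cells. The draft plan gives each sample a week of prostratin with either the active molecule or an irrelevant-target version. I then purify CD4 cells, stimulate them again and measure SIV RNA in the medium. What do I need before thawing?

Prostratin activates PKC, which alone might lower the second response and leave the bispecific little to reduce. My matched control cannot reveal that. I will add vehicle and prostratin-only replicates for every animal, re-stimulate them identically, and divide prostratin-only RNA by vehicle RNA. Before seeing the active arm, I will fix a rule flagging drops beyond replicate variation. I will report every animal, calling a null active-versus-control comparison inconclusive wherever there is a flag. The evidence is thin and comes from human cells, so these arms will also show whether macaque cells behave similarly.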